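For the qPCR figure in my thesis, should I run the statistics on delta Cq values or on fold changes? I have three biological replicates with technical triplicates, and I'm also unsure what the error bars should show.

Run the statistics on delta Cq values. They are on a log scale and usually closer to normal with similar variances, whereas fold changes are skewed. Average the technical triplicates first, so that each biological replicate gives one value and n is 3.

- For two groups, use Welch's t-test, or a paired t-test if control and treated samples were matched within each experiment.
- For more groups, use ANOVA with Dunnett's test against the control or Tukey's for all pairs, including experiment as a block if matched.
- Avoid rank tests here, because a two-sided Mann-Whitney test with three per group can never reach p < 0.05.

For the figure, plot log2 fold change (negative delta delta Cq), showing all three points with their mean and standard deviation. The bars should reflect biological variation only. A 95% confidence interval is better if you want to show the precision of the effect, though it will be wide.

If you prefer fold changes, calculate the mean and limits on the Cq scale and then convert each using 2^(−ΔΔCq), which correctly gives asymmetric bars. Express each control relative to the control mean so that its spread stays visible, and state n, the test, the reference genes and the type of error bar in the legend.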